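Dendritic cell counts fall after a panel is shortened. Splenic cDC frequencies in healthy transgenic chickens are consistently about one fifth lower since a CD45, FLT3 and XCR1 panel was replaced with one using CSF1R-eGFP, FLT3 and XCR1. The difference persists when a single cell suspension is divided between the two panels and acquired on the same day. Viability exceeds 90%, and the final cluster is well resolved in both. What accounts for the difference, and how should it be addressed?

The likeliest explanation is that the new panel is gated on eGFP first, which excludes genuine cDCs. CD45 labels leukocytes broadly, whereas roughly a fifth of splenic cDCs show little or no CSF1R-eGFP, enough to account for your shortfall. These cells carry as much surface CSF1R as other cDCs, but the transgene does not faithfully track the protein. The remaining cells still form a clean cluster, so good resolution says nothing about completeness. The split sample rules out differences in birds or preparation.

The causes worth checking, in order, are these:

1. The reporter gate is losing cDCs. In the existing files, gate FLT3-high, XCR1-positive cells directly from live singlets, then display their eGFP. If about a fifth fall below the current threshold, the discrepancy is explained. Remove eGFP as a required gate, since merely lowering the threshold will not recover negative cells.

2. The denominator has changed. A percentage of CD45-positive cells will exceed a percentage of all live cells, particularly with nucleated erythrocytes and thrombocytes present. If only 80% of live events fell within the old CD45 gate, that alone would give this difference. Recalculate both panels against identical live singlet gates and see whether the gap closes.

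3. Detection of FLT3 or XCR1 has changed. This matters mainly if conjugates were swapped or bright eGFP spills into a neighbouring channel. Check compensation with unstained transgenic and wild-type cells, and set the XCR1 boundary with a fluorescence-minus-one control and the FLT3 boundary at the lower edge of the bright cluster. Both panels need eGFP compensation because both tubes contain transgenic cells.

To confirm, stain spleens from three or four birds with CD45, FLT3, XCR1 and a viability dye in one tube, ideally adding MHCII, and apply both strategies to the same events. Excluded FLT3-high, XCR1-positive cells that are CD45-positive and MHCII-high support the first explanation.

For future work, define cDCs by FLT3 and XCR1 and use eGFP only afterwards to describe them. Restore CD45 if results must match the earlier series, and use counting beads for absolute numbers. Existing data can usually be regated, provided acquisition was not restricted to eGFP-positive events. Avoid a blanket correction factor, because the missed fraction may vary between birds or change with age, infection or treatment.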